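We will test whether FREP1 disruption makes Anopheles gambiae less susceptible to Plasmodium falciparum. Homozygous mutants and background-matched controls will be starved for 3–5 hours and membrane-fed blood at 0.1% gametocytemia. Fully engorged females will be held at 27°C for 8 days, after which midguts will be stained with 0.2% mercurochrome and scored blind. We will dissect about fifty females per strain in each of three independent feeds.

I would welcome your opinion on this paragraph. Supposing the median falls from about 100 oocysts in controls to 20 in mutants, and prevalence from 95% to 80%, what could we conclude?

Your controls would be carrying far more oocysts than wild mosquitoes, which usually have only a few, so I would consider whether the heavy challenge could create the difference. That would require FREP1 to matter only when parasites are crowded. It is possible but unlikely, since each ookinete must cross the midgut barriers whatever the dose. Heavy challenge more usually hides resistance by pushing prevalence towards its ceiling. With lighter infections, a similar reduction in parasite success should leave a larger proportion of mutants uninfected.

Mutants might also take smaller meals and so ingest fewer gametocytes. However, explaining a fivefold drop this way would require a very large difference in volume, which is implausible among fully engorged females.

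Your paragraph is sound. If the pattern holds across the three feeds, you could conclude that FREP1 disruption makes these mosquitoes substantially less susceptible to this P. falciparum strain, with about an 80% reduction in median oocyst load and a 15 percentage point fall in prevalence. This supports FREP1 as a host factor that aids infection without being essential. The resistance is partial, as most mutants still become infected. Estimating its effect on transmission would need lower-dose feeds and sporozoite counts.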